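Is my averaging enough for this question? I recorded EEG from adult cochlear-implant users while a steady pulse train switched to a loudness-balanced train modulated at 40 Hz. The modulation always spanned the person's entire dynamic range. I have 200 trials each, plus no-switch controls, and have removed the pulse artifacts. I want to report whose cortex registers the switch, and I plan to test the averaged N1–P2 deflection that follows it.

Best answer: That deflection arises when the cortex registers a change in ongoing stimulation. In implant users it usually vanishes below full modulation depth even when modulation is still encoded, so a threshold search needs the 40-Hz steady-state response, verified as neural by its phase delay. You used only full depth, where the change response is usually clear, and your question concerns the switch itself. Go ahead and average, then test N1–P2 against your controls. Report significant deflections as registered changes and the rest as inconclusive.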